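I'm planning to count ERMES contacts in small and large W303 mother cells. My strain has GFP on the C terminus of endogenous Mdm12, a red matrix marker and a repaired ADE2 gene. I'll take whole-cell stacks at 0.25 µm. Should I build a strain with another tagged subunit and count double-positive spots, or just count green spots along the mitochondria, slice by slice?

Best answer: People will warn you about W303's autofluorescent pigment, but repairing ADE2 deals with that. Your real question is whether one protein can vouch for a complex. It can't when it also marks something else that your scoring lets through, because you then count both.

That happens with C-terminally tagged Mmm1. Roughly a quarter of cells have foci that lack partners and lie away from mitochondria, and single-colour counting calls them all contacts.

You have Mdm12, though, and you'll see the mitochondrion beside every spot you score. That is already the recommended arrangement for counting ERMES, so another tag would cost time without fixing anything. Take your second option, and count the Mdm12 foci on or next to mitochondria in the strain you have.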